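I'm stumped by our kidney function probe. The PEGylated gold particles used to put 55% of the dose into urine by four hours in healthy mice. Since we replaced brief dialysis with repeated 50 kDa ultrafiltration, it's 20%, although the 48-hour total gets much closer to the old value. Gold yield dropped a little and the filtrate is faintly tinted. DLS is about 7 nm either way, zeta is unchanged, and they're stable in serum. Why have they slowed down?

You have most likely washed out the smallest, fastest-clearing particles. A 50 kDa membrane discriminates in roughly the same size range as the glomerulus, and repeated passes strip out whatever can get through. The tinted filtrate and lower yield both fit. The remaining particles still filter, but more slowly, so the 48-hour total nearly catches up. Filtration falls steeply around 6 to 8 nm, so a shift of 1 to 2 nm could be enough. DLS can easily miss this because it heavily favors larger particles, and zeta needn't change.

The other good candidate is that brief dialysis left behind gold-thiolate complexes or tiny clusters, which reached urine quickly and counted as probe. In that case, the old 55% was partly an impurity signal. Check the mass balance too: going from 55% to 20% by removal alone means losing at least 44% of the gold previously injected. If your extra loss is well below that, the retained particles probably also changed, perhaps through slight clustering or coating changes during repeated concentration.

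To find out, split one batch between the two methods and run both products and the filtrate on size exclusion chromatography, measuring gold in the fractions by ICP. A missing late-eluting shoulder that turns up in the filtrate means fractionation, gold near the salt peak suggests complexes, and new early-eluting material means growth. Taylor dispersion analysis with ICP-MS detection, if available, will measure any shift with much less bias toward large particles than DLS. TEM of the filtrate will help confirm small cores. Then compare dialyzed material, retentate, and retentate with its filtrate added back, in three or four mice each at equal gold dose and volume. Include bladder urine at four hours, since incomplete voiding mimics slow clearance.

If adding it back restores clearance, switch to a 10 kDa membrane, or 3 kDa if color still passes. If the particles have grown, concentrate less on each spin or use thorough dialysis. If complexes explain the old speed, keep the cleaner process and use smaller cores or shorter PEG. Whichever applies, release future batches on their chromatogram, because a small size drift could read as kidney impairment.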